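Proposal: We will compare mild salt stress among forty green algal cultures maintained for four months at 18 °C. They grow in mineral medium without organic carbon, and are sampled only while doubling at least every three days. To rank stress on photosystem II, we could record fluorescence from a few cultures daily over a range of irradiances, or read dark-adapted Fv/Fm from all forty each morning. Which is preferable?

Review: At first sight, the second option lets a sign of readiness speak for a working process. That flatters a sample whenever a later step has stopped unnoticed. Long-incubated algae, for instance, can retain an Fv/Fm near 0.5 with no measurable electron transport, and would be wrongly called active without a rapid light curve.

Here, however, transport cannot have stopped. Cells that keep doubling on light and minerals must be passing electrons through photosystem II. With that established, Fv/Fm is a useful stress indicator, and covering every culture serves the comparison better.

Take the second option. Dark-adapt each sample for the same period, at least five minutes, calculate (Fm − Fo)/Fm, and compare salt levels using cultures as replicates.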